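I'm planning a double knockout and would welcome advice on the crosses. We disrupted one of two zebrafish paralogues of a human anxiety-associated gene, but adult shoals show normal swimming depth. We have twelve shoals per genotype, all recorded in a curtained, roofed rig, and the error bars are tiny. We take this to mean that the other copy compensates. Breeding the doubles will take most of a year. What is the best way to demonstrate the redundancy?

The usual route is to accept the normal single mutant and breed the double, but your single mutant has only been shown to be normal under shelter. It could stay firmly on the bottom in an exposed tank. Tiny error bars cannot exclude that, and neither can well-behaved wild types, which may not respond to the curtains at all.

Before crossing, move the same tank, uncovered, to a table with a wide view from the room's centre. Preserve water depth and approximate brightness. Test mutants and siblings there and in the rig, counterbalancing the order. Let shoals of ten settle for five minutes, film for ten, and score each depth third. Using shoal averages, estimate the genotype difference in each setting and the genotype-by-setting interaction, allowing for repeated testing.

An exposed phenotype, confirmed with another allele, would rule out complete compensation. If both intervals exclude a meaningful effect, proceed, and test the doubles both ways too, since surface-dwelling can emerge only under cover.

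Nobody knows how widely this masking applies beyond one gene family, but checking takes only days.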